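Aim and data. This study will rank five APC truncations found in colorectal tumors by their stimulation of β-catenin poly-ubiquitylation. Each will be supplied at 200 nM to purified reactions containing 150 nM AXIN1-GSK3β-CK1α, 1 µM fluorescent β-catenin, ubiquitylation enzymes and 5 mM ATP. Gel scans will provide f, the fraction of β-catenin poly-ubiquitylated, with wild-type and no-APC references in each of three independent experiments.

Conditions and analysis. All compared reactions, including references, will receive the same partially inhibitory dose of CHIR-99021. With GSK3 fully active, the AXIN1 complex alone consumes enough substrate to obscure differences between truncations. Partial inhibition preferentially lowers this baseline, widening wild-type stimulation to roughly sixfold. We provisionally specify 5 µM and 30 minutes. Because support for that optimum is limited, a 0 to 20 µM pilot will maximize f(wild type)/f(no APC) while keeping the denominator measurable. Activity will be reported as [f(truncation) − f(no APC)]/[f(wild type) − f(no APC)]. Negative controls will omit the AXIN1 complex.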